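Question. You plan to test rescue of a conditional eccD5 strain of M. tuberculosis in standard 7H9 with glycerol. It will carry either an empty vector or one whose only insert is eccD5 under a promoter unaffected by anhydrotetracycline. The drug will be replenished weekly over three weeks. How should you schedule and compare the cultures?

Model answer. Decay of the drug might seem to threaten so long an experiment, but weekly replenishment answers that.

The schedule also depends on whether the rescuing gene exposes weakened cells to more of their medium, which can delay growth. Rescue by MspA has this problem: both the zinc and the copper of 7H9 inhibit the conditional strain, probably by entering through the added pore. Here, however, the insert simply replaces the depleted protein. No strain receives a foreign porin, so there is no reason to allow for that lag or change the broth.

Keep standard 7H9. Pre-deplete the repressed cultures for three days with 100 ng/mL anhydrotetracycline, wash all cultures, and inoculate independent triplicates at OD600 0.01. Read every two or three days, and score rescue if the repressed complemented strain follows the unrepressed controls while the repressed empty-vector strain remains inhibited.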